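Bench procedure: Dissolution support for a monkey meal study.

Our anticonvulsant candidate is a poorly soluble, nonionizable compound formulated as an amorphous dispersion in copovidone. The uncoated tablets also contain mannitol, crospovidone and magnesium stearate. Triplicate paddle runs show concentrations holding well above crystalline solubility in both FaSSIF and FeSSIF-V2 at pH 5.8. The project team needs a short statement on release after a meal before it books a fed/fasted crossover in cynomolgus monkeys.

1. Identify the carrier, because it determines whether one fed medium is enough. With an enteric polymer such as HPMCAS-HF, release can look good at pH 5.8 and collapse at 5.0–5.5, within the fed monkey's reported intestinal range. Drug can then crystallize in the undissolved matrix, making exposure lower and much later. Such products need testing from pH 5.0 to 6.0. Copovidone is neutral and dissolves throughout that interval, so this mechanism does not apply.
2. Use the existing media without adding a pH series. Neither the carrier nor this drug gives a reason to expect a sharp change in slightly more acidic fluid.
3. Compare the curves as usual, dividing dissolved concentration by crystalline solubility in the same medium. This separates supersaturation from solubilization by bile salts and lipids.
4. Report that the tablets sustain supersaturation under both conditions and that the data show no sign of impaired release with food.
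5. Book the crossover as planned. Meals also alter gastric emptying, so the animals will establish the actual food effect.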